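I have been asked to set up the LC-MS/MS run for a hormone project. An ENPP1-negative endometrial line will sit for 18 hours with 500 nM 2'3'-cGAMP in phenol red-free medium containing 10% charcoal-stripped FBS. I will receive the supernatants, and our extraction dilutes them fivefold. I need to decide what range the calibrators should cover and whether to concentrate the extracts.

My first thought is to prepare for traces, since ordinary FBS contains ENPP1, which hydrolyzes cGAMP. But this serum is stripped. Although charcoal is meant to take out small molecules, stripped FBS can lack that enzyme activity too. These cells supply no ENPP1 either, so I should expect most of the dose to be there in the morning.

That puts my extracts near 500 ÷ 5 = 100 nM. I will prepare matrix-matched calibrators from 2 to 200 nM and process the overnight samples exactly like the starting ones. Concentrating them tenfold would push them well beyond my top calibrator.

The evidence for this stability comes from one commercial product, so I want our bottle checked. I will request a time-zero aliquot and spiked medium incubated without cells, and ask that the old growth medium be washed off before dosing. Final concentration divided by starting concentration should be close to one throughout. If it falls without cells, I will suspect the serum lot. If it falls only with cells, I will look for serum carryover and try an ENPP1 inhibitor.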